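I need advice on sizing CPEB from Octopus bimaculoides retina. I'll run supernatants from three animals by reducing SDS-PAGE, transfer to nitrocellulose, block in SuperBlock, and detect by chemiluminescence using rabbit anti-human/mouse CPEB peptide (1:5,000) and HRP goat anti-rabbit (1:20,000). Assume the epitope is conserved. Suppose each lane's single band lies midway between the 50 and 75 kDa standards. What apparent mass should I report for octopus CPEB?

I'll follow a CPEB molecule from the retina to the membrane. During dissection and homogenisation it loses its RNA partners and meets proteases and phosphatases, and it stays exposed until it is heated in sample buffer. It could be clipped during that wait. However, partial digestion usually leaves several bands or differences between preparations. To give one matching band in three animals, cleavage would have to be nearly complete and stop at the same place each time, which seems unlikely with ordinary cold handling and inhibitors. Gaining or losing phosphate could shift it by a few kilodaltons, but that is within what I mean by an apparent mass.

Once unfolded, reduced and transferred, it presents its conserved peptide to the primary antibody. Could the secondary be lighting up some other retinal protein instead? An octopus has no immunoglobulins, so the familiar heavy-chain band near 50 kDa cannot arise. Nonspecific sticking remains possible, but at 1:20,000 on a blocked membrane it would have to produce one clean band of a plausible CPEB size while the primary detected nothing. I think that unlikely, and a strip without primary would check it cheaply.

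That leaves how far the molecule travelled. Migration is approximately linear in the logarithm of mass, so the halfway position corresponds to the geometric mean of the standards. The square root of 50 × 75 is 61.2, slightly below the arithmetic midpoint of 62.5.

I would report an apparent mass of about 61 kDa by reducing SDS-PAGE for the CPEB-immunoreactive band, with a rough uncertainty of 3–5 kDa. Rounding to approximately 60 kDa would be equally fair.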